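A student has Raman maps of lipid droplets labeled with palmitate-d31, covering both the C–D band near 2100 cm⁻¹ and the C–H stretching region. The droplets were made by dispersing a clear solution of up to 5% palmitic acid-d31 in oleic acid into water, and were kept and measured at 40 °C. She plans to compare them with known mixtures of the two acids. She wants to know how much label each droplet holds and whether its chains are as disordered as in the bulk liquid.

Match the standards to the sample by preparing liquid mixtures of the same two acids at 40 °C, just as she planned.

**Question 1. Why are these standards suitable here?**

Fatty acid standards run into trouble with droplets in palmitate-loaded cells. Such droplets can contain ordered chains, whose narrow, low-wavenumber band the mixtures fail to reproduce. That situation calls for the phospholipids DPPC-d62 and DOPC. Her droplets, however, are portions of a warm, dilute solution in oleic acid. They have the same ingredients and physical state as her standards, so there is no ordered cellular lipid to account for.

**Question 2. How should she carry out the measurement?**

She should weigh out standards containing 0, 1, 2, 3, 4 and 5% palmitic acid-d31 in oleic acid, warm them until clear, and hold them at 40 °C. She then records several positions in each, using the droplet acquisition settings, and confirms that they agree. For the droplets, she takes spectra from the centers and discards any that are too weak. After subtracting the water background and baseline, she integrates the C–D band over 2000–2300 cm⁻¹ and the C–H band over 2800–3050 cm⁻¹. Their ratio R is nearly linear in label content c over this dilute range. She fits R = mc + k to the standards and calculates c = (R − k)/m for each droplet.

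**Question 3. How does she judge whether the chains are as disordered as in bulk?**

She normalizes each droplet's C–D band and overlays it on the labeled standard nearest in concentration. If width and position agree within the scatter of her replicates, and the difference spectrum shows only noise, she reports no detectable difference in order. A broad band has its ordinary meaning here, which is that the labeled chains are fluid.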